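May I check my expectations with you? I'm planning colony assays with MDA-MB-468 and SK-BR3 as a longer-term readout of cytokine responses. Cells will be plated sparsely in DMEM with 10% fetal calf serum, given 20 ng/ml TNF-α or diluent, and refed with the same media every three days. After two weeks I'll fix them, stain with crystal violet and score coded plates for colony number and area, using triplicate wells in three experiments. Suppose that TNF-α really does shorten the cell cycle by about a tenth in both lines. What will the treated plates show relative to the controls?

A shorter cycle compounds over two weeks, so the arithmetic is the place to start. Taking a rough doubling time of two days, controls would complete seven doublings and treated cells about 7.8, giving around 1.7 times as many cells per colony. With a three-day doubling time, the gain would be nearer 1.4-fold. Colony number mainly reflects how many plated cells survive and establish, which faster cycling need not change.

The counting threshold could blur that distinction. Fifty cells takes nearly six doublings, and SK-BR3 can grow slowly at low density, so treatment may lift borderline colonies over your cutoff. This would matter if many control colonies fell just short, which the size distribution will show.

TNF-α can also kill cells or change their spreading. Cancelling the growth advantage would require an extra loss of roughly 7% of cells per cycle. That is possible, but nothing you describe points to it, and you are adding no sensitiser such as a protein synthesis inhibitor. Altered spreading would affect how closely area tracks cell number, and a look at the stained colonies will reveal any large change.

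On your assumption, expect larger colonies in both lines, with roughly 1.4 to 1.8 times the cells and a broadly similar increase in area. Colony numbers should be about the same, or somewhat higher where small colonies cross the scoring threshold. Area per colony will be the more informative readout.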